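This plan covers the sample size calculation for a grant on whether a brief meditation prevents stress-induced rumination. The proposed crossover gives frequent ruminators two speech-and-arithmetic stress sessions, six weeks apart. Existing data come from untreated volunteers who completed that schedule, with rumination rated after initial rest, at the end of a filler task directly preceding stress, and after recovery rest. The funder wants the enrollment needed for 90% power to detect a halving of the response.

We will first establish whether the second session offers any response to halve. Simply shrinking the first-session effect is unsafe, because reliable increases over initial rest can dwindle to a few percent even when participants still feel stressed.

Each session's recovery score will be compared with both earlier ratings. Rumination may fall during the filler task, so finishing below the initial score will not be treated as reversal. Changes will be divided by SD × √(2 × (1 − r)), with SD the baseline standard deviation, r the reliability and the divisor shared across sessions. We will separately count results above 1.96, below −1.96 and between them, against a chance expectation of 2.5% per tail.

Simulations will cover second-session increase rates over initial rest from zero to roughly 12%, including zero and negative mean changes. That range has narrow support, mainly from healthy young women, and will be checked against our data.

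Unless a clear second response appears against at least one baseline, we will calculate enrollment for parallel groups stressed once, which is the safer design in either case.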